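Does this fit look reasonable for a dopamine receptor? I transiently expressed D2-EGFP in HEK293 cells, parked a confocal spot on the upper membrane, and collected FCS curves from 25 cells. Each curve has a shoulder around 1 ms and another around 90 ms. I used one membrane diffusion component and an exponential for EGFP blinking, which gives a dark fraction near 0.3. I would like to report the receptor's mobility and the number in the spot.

Best answer: Your 1 ms shoulder may be receptor moving inside the cell. The focus is about 2 µm tall and the membrane only 10 nm thick, so receptor on internal membranes contributes even without free EGFP. Calling that blinking inflates both the dark fraction and the surface count.

Refit with:

G(τ) = (1/N)[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)√(1 + τ/(s²τfast)))] + G∞

N is the apparent particle number, f the fast amplitude fraction, T the dark fraction, and G∞ the offset. Fix the focal aspect ratio s by calibration. Start τT at 5–10 µs and keep it well below τfast.

Most importantly, double the pinhole diameter on a few cells. Diffusion times lengthen, while blinking barely changes. If your fast time stays put, treat it as photophysics. Compare the models by weighted residuals, since adjusted R² can favor the wrong one.

Report D = w₀²/(4τslow), using your lateral focal radius w₀. The surface count is roughly (1 − f)N, provided both species are equally bright.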